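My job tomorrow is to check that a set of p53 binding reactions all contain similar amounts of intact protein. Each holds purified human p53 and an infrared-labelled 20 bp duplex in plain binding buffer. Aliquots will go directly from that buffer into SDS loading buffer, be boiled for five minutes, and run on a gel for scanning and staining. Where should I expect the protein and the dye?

DNA does travel with p53 tetramers in SDS when the complexes have been mildly fixed with glutaraldehyde and run cold. Does that apply to me? These aliquots meet no fixative and are boiled, so there will be neither cross-links nor folded protein to hold the duplex.

The ordinary reading is right. Protein will run as monomer and the dye as free probe, regardless of what was bound in the tube. I'll boil and run as planned, then compare the stained monomer bands for amount and breakdown.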